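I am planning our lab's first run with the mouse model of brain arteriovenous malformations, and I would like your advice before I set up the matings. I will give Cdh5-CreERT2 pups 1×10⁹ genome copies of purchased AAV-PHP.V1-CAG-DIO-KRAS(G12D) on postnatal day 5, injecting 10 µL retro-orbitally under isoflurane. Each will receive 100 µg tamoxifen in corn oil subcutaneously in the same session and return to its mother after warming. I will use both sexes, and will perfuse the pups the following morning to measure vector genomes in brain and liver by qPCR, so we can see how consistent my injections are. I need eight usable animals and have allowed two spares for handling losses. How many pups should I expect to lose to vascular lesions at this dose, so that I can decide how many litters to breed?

The deciding fact is that you will perfuse the morning after injection. Before a lesion can form, the vector must enter endothelial cells, uncoat and become double-stranded, tamoxifen-activated Cre must invert the cassette, and KRAS must accumulate and remodel vessels. The early steps may begin overnight, but malformations capable of bleeding take many days to weeks.

Could anything shorten that? Leaky CreERT2 activity or some already inverted vector could bring expression forward, but neither removes the time needed for vessel growth. Vector reaching the liver or lungs faces the same delay. Mortality figures from animals kept for weeks therefore do not apply to your run.

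Could the procedure itself kill pups overnight? A 10 µL retro-orbital injection and 100 µg of tamoxifen are both ordinarily tolerated at this age, and 1×10⁹ genome copies is a low dose, unlikely to cause acute toxicity. Anaesthesia, injection injury and maternal rejection remain possible, but those are the handling losses your warming step and two spares already address.

That leaves genotype as the main influence on breeding. If one parent is hemizygous and the other wild type, only half the pups will carry Cre. However, vector delivery does not depend on Cre, and total vector genomes can be measured in either genotype, so noncarriers are just as useful for judging your injections.

Expect to lose no pups to vascular lesions; I am very confident of that over this interval. Plan on your 8 + 2 = 10 pups, using both sexes and either genotype. Assuming six to eight per litter, two litters give 2 × 6 = 12 to 2 × 8 = 16, which is enough.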